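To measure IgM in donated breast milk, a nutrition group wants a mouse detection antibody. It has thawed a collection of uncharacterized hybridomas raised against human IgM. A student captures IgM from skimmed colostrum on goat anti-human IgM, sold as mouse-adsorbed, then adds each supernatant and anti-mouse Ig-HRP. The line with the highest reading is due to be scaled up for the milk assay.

**Question 1: How could the top line prove useless for measuring milk IgM?**

It might secrete an unrelated mouse IgM that the coat binds directly. Adsorption, done largely with IgG, can spare antibodies that recognize both species' μ chains. Such a line would give a signal even without milk.

**Question 2: What should the student do before scaling up?**

She should compare all lines using both her current conjugate and protein G-HRP, which binds neither species' IgM. For protein G she must switch to F(ab')2 capture, or the goat coat itself will react. She should prefer lines that both detectors report only when colostrum is present, then verify them on purified IgM. Isotyping identifies faint IgGs that protein G misses, as well as IgMs, which need a directly coated antigen plate.

**Question 3: How will she know the change worked?**

Support for this remedy is anecdotal and serum lots differ, so her controls must decide. With protein G, nonspecific mouse IgM should match the blank, and a proven mouse IgG against human IgM should remain positive. Colostrum without supernatant should also be blank, because protein G would detect any retained human IgG.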